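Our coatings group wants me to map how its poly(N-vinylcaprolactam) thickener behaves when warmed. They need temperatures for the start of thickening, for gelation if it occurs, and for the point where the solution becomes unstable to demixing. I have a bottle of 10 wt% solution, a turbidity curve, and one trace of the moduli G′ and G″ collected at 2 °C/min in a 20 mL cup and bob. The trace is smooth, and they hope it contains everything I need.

I must first repeat the ramp at several speeds and find where the G′ onset stops moving. I'll use 0.2, 0.5, 1 and 2 °C/min at 5 rad/s and keep only the slow runs that agree, going slower if necessary.

Simply marking the existing value down for sample lag could make it worse. The displayed temperature is off by about rate × (sample lag time − sensor lag time), so a sluggish sensor could make it read low by a degree or so. That cause hasn't been proved, and results elsewhere are mixed. I'll check our offset with a thermocouple dipped in the sample. Any rate trend in turbidity belongs to that instrument and won't transfer.

Associations take a long time to come apart, so every run needs new solution or a long cold rest. At the accepted rate, I'll also verify that the onset holds across 1–30 rad/s.

I'll provisionally call that upturn a pre-gel onset, since chains may cluster before the liquid either gels or clouds. For gelation itself, I need isothermal sweeps showing a frequency-independent tan δ. There I'll calculate n = 2δ/π, with δ in radians. On the slow ramp, the gel point is where G′/cos(nπ/2) meets G″/sin(nπ/2). The plain crossover matches this only when n is 0.5, and it can be several degrees too high for larger n.

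The instability limit is the spinodal. Provided that gelation comes before clouding, I'll plot [G″²/(G′T)]^(2/3) against 1/T, with T in kelvin. I'll fit just the last straight section between the gel and cloud points, because cluster growth alters the earlier slope. Extending that line to zero gives the reciprocal of the spinodal temperature. I'll compare it with the local dip in G″, which the fast run may have erased, and label it an estimate because scattering may give a somewhat different value. If our polymer clouds first, I'll explain that this fitting window doesn't apply.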